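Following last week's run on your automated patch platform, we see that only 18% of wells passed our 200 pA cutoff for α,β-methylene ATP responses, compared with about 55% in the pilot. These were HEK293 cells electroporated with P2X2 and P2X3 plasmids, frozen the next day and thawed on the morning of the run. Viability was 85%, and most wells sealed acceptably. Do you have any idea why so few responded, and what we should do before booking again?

My best bet is low functional expression after electroporation and freezing. Good viability and seals show that the cells were healthy, but not that they expressed receptor. I would consider these causes in order:

1. Transfection or recovery was poorer than in the pilot. Compare DNA preparations, passage number and timing, particularly if the pilot used fresh cells. Try freezing at 48 hours or allowing overnight recovery after thawing, and include GFP to measure efficiency.

2. The subunit balance changed. P2X2 homomers barely respond to usual α,β-methylene ATP concentrations, while P2X3 homomers desensitize so quickly that they are easily missed. Recheck both plasmids and try P2X2:P2X3 ratios of 1:1, 1:2 and 1:4.

3. Receptors were desensitized by ATP released from damaged cells. Wash after thawing, hold the cells with apyrase at around 1 U/mL, and wash again before agonist addition.

4. The agonist was degraded, misdiluted or poorly delivered. Use a fresh aliquot and check whether failures follow rows or columns.

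Start with the existing traces. Mostly blank wells alongside normal responders suggest few transfected cells, uniformly small currents suggest weak expression or desensitization, and brief spikes suggest mainly P2X3.

Then thaw a spare vial and test it by manual patch or calcium assay, that day and the next, ideally beside pilot cells. Apply 10 µM α,β-methylene ATP and, separately, 100 µM ATP. Large currents to ATP alone point to excess P2X2. Make that comparison by patching, because ATP also raises calcium through native P2Y receptors.

I would rebook once a test vial from the intended batch performs like the pilot. If frozen batches remain variable, use freshly transfected cells or a stable P2X2/3 line.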